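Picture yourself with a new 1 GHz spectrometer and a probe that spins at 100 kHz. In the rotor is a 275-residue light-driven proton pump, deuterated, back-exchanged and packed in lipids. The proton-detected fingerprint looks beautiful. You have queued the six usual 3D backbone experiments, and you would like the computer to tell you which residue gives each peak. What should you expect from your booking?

Each spectrum reports carbons through an amide peak. With this many residues, even sharp amides coincide, so software cannot tell which carbons belong together. It may assign just a quarter of the chain. So book one extra pair now. If sensitivity permits, take 4D (H)COCANH and (H)(CO)CACONH, which tie CO to CA within single peaks. Otherwise, take 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which connect neighboring nitrogens. Either can roughly double coverage, while further spectra add little. The evidence is narrow, so run your assignment with and without the pair.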